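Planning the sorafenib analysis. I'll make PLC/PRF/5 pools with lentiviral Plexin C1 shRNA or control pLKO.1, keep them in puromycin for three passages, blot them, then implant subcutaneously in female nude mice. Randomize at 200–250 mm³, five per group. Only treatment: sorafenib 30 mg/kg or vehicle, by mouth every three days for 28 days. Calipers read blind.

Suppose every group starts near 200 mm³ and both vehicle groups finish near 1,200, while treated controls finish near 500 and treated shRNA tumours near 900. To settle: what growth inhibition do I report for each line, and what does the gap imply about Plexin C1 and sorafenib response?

Let's start with what each treated group is compared against. Each line has its own vehicle arm, and both grow from 200 to 1,200 mm³, so we have the same 1,000 mm³ gain as our denominator. Baseline growth differences therefore cancel, and both lines have been through lentivirus and puromycin.

Could the knockdown fade over weeks without selection? The cassette is integrated and the pools are already selected, so it usually persists, although some silencing or outgrowth of weakly silenced cells is possible. To undermine the comparison, Plexin C1 would have to recover almost fully and early. That would make the lines more alike and shrink the gap, so it is a poor explanation for the 400 mm³ difference we see. Equal vehicle growth also suggests little pressure favouring escape. Blotting the harvested tumours will show how much knockdown remains.

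What doesn't cancel is the hairpin's own sequence, since the control cannot reproduce its off-target effects. To mislead us, one of these would have to remove more than half the drug response while leaving untreated growth unchanged. That is possible, but less likely than an effect through the target we have confirmed by blot. A second hairpin or an shRNA-resistant rescue would secure the attribution.

Now we can do the arithmetic. Treated controls gain 300 mm³, so inhibition is 1 − 300/1,000, or 70%. Treated shRNA tumours gain 700 mm³, giving 30%. We report those as baseline-corrected values and state the formula, because final volumes alone give 58% and 25%. The 40-point gap, tested as the line-by-treatment interaction, indicates that Plexin C1 knockdown makes these xenografts less sensitive to sorafenib without abolishing the response. That supports Plexin C1 contributing to sorafenib sensitivity in PLC/PRF/5 tumours on this dosing schedule.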